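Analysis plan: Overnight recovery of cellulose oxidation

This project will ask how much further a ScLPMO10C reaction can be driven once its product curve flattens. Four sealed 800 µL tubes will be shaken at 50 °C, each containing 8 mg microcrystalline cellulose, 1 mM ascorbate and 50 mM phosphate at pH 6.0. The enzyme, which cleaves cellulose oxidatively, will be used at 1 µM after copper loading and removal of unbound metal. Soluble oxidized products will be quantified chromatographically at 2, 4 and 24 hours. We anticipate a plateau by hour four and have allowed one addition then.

The four-hour addition will be another 1 µM ScLPMO10C, with no ascorbate. With this enzyme and recipe, the first plateau reflects a shortage of functioning enzyme, and both cellulose and reducing power are still available. Supplying ascorbate instead does not restart production, so it would wrongly suggest that nothing more can be obtained. Supplying another 1 mM alongside the enzyme gives a smaller yield and would understate the recovery.

Each tube will be sampled while well mixed, dosed, resealed and shaken for 20 more hours at 50 °C. Samples will be filtered immediately after collection.

The primary outcome will be the 24-hour product concentration, corrected for dilution by the enzyme stock, minus the four-hour concentration. We will report each tube's gain, with the mean and standard deviation. Product per nanomole of total enzyme will be a secondary outcome, since twice the protein need not deliver twice the sugar.

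The usefulness of a third dose is not established and lies outside this question. All tubes will therefore receive one enzyme-only addition and be harvested at 24 hours.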